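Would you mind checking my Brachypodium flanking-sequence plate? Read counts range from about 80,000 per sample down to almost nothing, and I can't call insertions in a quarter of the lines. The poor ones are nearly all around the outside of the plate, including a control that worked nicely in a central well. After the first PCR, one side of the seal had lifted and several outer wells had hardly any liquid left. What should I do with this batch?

I would remake the failed samples from genomic DNA and keep the rest. The lifted seal, dry wells and control that failed only at the edge all point to evaporation during the first PCR. Sequencing those libraries deeper or reamplifying them is unlikely to recover the missing junctions.

Mark read counts on a plate map, then repeat every uncallable line and any well that visibly lost volume. You can restart from leftover ligation product if your protocol has that step. Check the DNA of the few poor central samples, since they may have a separate problem.

Use inner wells, fill the perimeter with water, and run at least 25 µl per reaction. Seal with strip caps or heat-sealed foil, spin down, and make sure the lid is at about 105°C and pressing firmly. Include your control and a blank, and check products on a gel before pooling. It is worth cycling a plate of water first. If the same side dries again, change cyclers.

Keep calls from wells with good depth, but watch for identical junctions in unrelated neighbors, because a loose seal can allow cross-contamination. Confirm those by locus-specific PCR on the original DNA, and record the failed lines as missing data so nobody mistakes them for having no insertion.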